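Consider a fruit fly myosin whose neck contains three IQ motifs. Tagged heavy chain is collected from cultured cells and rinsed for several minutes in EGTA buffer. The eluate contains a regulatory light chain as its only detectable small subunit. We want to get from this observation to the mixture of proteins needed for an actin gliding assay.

For one site and one partner at free concentration C, equilibrium occupancy is θ = C/(Kd + C). Washing for time t without rebinding leaves θ exp(−koff t). When koff t exceeds five, under 1% of the bound chain remains. Thus two calmodulin sites can become invisible while one slowly emptying regulatory site dominates.

Calcium can change koff, so compare pulldowns in 1 mM calcium and 1 mM EGTA against IQ-deleted controls.

Maintaining free calmodulin removes the washout term, even in EGTA. Therefore coexpress both chains, purify with calmodulin, and titrate 0–10 µM into gliding assays regardless of recovery. If speed rises roughly with refilling,

v = v0 + (vmax − v0)C/(EC50 + C),

where v0 is unsupplemented speed, vmax is the plateau, and EC50 is an empirical midpoint.

A competitor at concentration R, with dissociation constant KR, reduces calmodulin occupancy to C/[C + Kd(1 + R/KR)]. Surplus regulatory chain may therefore slow gliding. Titrate it alone and with calmodulin, and if it inhibits, supply it solely by coexpression. Native composition still requires independent evidence.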